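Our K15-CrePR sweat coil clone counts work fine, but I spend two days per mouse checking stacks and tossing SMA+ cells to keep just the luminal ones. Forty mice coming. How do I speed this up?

If you induce in adults, try giving RU486 daily from postnatal day 5 through 9 and then aging the mice. K15-CrePR tends to be luminal-selective then, whereas even a short adult pulse also marks myoepithelium. This may not hold in every colony, so pilot a pup dose and check SMA and K8 at day 22 before dropping the exclusion step. Clones will then include developmental growth, so they won't match adult-induced counts.

If you need adult induction and the mice aren't bred yet, consider K8-CreERT2 or K18-CreERT2, which should spare myoepithelium. That needs a specificity and dose pilot, and also complicates comparison with your existing counts.

For mice already past that window, automate the SMA exclusion and review only the doubtful cells:

1. Add K8 to the stain, with DAPI and fixed imaging settings. A positive luminal marker is easier to score than thin SMA processes wrapping around a neighbor.
2. Segment nuclei in 3D with Cellpose or StarDist, then measure reporter, K8 and SMA in a narrow shell around each.
3. Accept clear K8-positive cells, reject clear SMA-positive ones, and send the rest to a thumbnail gallery for review. Group the accepted cells using your current clone rule.
4. Validate on three mice you've already scored, using SMA alone if they lack K8. Compare clone sizes as well as totals, since merged nuclei shrink clones, then lock the settings and run batches overnight.

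You may also be counting more than you need. Subsample your old data to see when each mouse's estimate stabilizes, then image that many randomly chosen coils. If segmentation struggles, this plus manual K8 scoring should still save much of the time, although rare large clones need fuller sampling.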